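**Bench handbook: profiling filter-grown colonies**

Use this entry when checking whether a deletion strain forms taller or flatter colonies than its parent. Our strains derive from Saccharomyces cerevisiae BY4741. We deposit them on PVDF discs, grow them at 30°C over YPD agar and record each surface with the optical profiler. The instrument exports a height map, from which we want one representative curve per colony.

A radial curve represents a colony faithfully only if the colony is symmetric about its centre. Flagellated E. coli can break that symmetry by moving on the filter, even over hard agar, which is why their shape assays call for a ΔfliC parent. Budding yeast has no flagella and cannot swim, so use our strains as they are.

1. Seed well-separated single cells, because merged colonies have no single centre.
2. Pour equal agar volumes, so that nutrient supply is comparable.
3. Scan parent and mutant at the same age, since shape changes during growth.
4. Subtract the height of the bare membrane, so that all maps share a baseline.
5. Inspect outlines and a few cross-sections, which will expose a wrinkled disc or damaged colony.
6. Average the heights within concentric rings, which reduces noise and gives the required curve.
7. Overlay independent replicates and compare slopes along with height and width, because a deletion may affect only curvature.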